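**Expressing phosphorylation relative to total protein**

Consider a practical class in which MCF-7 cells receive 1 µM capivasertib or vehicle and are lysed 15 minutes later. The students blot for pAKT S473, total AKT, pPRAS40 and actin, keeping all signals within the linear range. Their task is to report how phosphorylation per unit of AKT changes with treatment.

A ratio of phosphorylated to total protein responds to changes in either band. This matters after many hours with an ATP-competitive AKT inhibitor, when AKT protein can decline and raise the ratio without any gain in pAKT. These cells were exposed for only 15 minutes, which is too short for appreciable loss, so the conventional calculation is appropriate. Divide pAKT by total AKT in each lane, then divide the treated value by the vehicle value. Check loading with actin as usual. Expect a higher ratio, with reduced pPRAS40 showing that the kinase is inhibited.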